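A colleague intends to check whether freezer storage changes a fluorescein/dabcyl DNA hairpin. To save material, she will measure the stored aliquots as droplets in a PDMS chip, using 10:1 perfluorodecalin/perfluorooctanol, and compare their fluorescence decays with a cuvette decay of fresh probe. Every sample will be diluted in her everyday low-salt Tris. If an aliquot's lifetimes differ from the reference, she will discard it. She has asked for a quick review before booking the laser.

Keeping the cuvette buffer is the customary choice, but here it could condemn good aliquots. Low salt distorts this hairpin's decay in perfluorodecalin/perfluorooctanol droplets, so even fresh probe would depart from her reference. Nothing in a cuvette would warn her, as the decay there is identical at low salt and 150 mM NaCl. Bringing the droplets to 150 mM NaCl eliminates the discrepancy. She should book the laser and run all samples at 1 µM in 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2, with that buffer in each aqueous feed.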